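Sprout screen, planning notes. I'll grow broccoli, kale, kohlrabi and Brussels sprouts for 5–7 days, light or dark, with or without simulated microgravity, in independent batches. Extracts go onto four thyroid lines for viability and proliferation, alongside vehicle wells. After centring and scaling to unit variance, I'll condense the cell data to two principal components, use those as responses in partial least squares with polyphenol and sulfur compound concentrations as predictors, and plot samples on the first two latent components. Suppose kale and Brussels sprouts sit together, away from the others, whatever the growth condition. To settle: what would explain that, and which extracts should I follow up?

Let's start with what positions a sample on this plot. Its scores are weighted sums of its polyphenol and sulfur compound concentrations, with weights chosen to covary with the cell responses. Neighbours therefore share the part of the chemistry that tracks those responses.

Could the projection invent the grouping? Partial least squares can separate noise convincingly when it has many predictors, few samples and class labels to aim at. But we never give it variety labels, and we have sixteen combinations grown in independent batches. Chance would have to put kale and Brussels sprouts together repeatedly across lighting and gravity conditions. That is unlikely, whereas inherited differences in glucosinolates and phenolics are expected. The pair may still differ along omitted dimensions, but their shared position should be real.

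We also need to consider what distance means for potency. Component signs are arbitrary, and our responses blend four lines and two assays, so sitting apart could mean stronger or weaker inhibition. The loadings and vehicle-normalized readings will tell us which.

So we'd read this as kale and Brussels sprouts sharing a chemical profile, with variety mattering more than light or simulated microgravity along these components. If their side of the plot corresponds to lower cancer cell viability and proliferation, we follow up those two, using the simplest growth condition that retains activity and favouring extracts that spare any normal line in the panel. If it corresponds to weaker inhibition, we take broccoli and kohlrabi. The heavily weighted compounds become our first fractionation candidates.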